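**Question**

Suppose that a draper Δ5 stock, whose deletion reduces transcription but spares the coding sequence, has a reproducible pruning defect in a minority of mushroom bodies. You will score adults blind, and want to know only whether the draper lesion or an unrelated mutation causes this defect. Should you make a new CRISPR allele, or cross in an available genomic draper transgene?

**Model answer**

A mild defect in a nominal null suggests that some activity survives. Indeed, Δ5 retains protein and mostly prunes normally, whereas a coding null is fully penetrant. A verified protein null would therefore be essential before proposing a redundant receptor.

But leftover protein misleads when the argument requires zero activity, and this question does not. Whether Δ5 removes some Draper or all of it, restoring the gene should correct a defect caused by that loss.

Use the transgene. Score Δ5 siblings with and without it, alongside wild type. Rescue would attribute the defect to reduced Draper, without the months spent making an allele.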